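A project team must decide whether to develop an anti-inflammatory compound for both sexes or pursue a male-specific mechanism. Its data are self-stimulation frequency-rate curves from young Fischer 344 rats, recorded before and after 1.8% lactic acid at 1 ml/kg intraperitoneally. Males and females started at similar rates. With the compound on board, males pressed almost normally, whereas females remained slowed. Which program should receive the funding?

Most people would compare the remaining deficits and back the male-specific program. But consider how a deficit arises.

Let D be the loss of maximal rate from acid alone, and f the fraction the drug prevents. The observed loss is D(1 − f). Comparing losses therefore compares efficacy only if D matches, which similar baselines cannot guarantee. At 1.8%, males may lose almost nothing while females lose substantially. Dividing by D is insufficient, because f can itself shrink as the stimulus strengthens.

So match D experimentally before funding either program. Pilot ascending concentrations in each sex until maximal rate before minus after shows similar, partial losses. Expect roughly 1.8% in females and 5.4% in males, but verify this, because findings elsewhere are mixed.

Keep females off 5.4%, which limited evidence suggests can nearly eliminate responding and impair it for at least two weeks. Subtraction conceals such carryover, so require each rat's original baseline before retesting.

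Then repeat drug and vehicle in counterbalanced order, analyzing each sex separately with its concentration stated. The apparent male advantage may disappear.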